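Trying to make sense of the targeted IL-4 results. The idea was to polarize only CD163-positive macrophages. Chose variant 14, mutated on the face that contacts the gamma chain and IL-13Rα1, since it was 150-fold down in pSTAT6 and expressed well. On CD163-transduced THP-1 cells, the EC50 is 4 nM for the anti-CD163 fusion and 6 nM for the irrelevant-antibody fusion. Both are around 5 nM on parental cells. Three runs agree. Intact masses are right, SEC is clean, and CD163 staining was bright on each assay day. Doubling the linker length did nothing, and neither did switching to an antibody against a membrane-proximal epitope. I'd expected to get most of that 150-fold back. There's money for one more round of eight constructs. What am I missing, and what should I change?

You most likely weakened the wrong face. IL-4 first binds IL-4Rα tightly, then recruits gamma chain or IL-13Rα1 within the membrane. Targeting raises local concentration, which rescues weak initial binding. Variant 14 probably still binds cells normally through IL-4Rα, so a second tether does little for its faulty second step, however much potency it has lost. That also fits the linker and epitope changes doing nothing.

I'd restore that face and weaken IL-4Rα binding, keeping your original antibody and linker. Make four variants, each as a CD163 and an irrelevant-antibody fusion:

1. Use R53Q as a mild step.
2. Use R88Q for substantial attenuation.
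3. Use E9Q to test the other main hotspot.
4. Use R88A for deeper attenuation.

Before ordering, check the diagnosis by titrating variant 14 and wild type on parental cells by flow, using a shared tag or Fc. Block Fc receptors and subtract background measured with excess unlabeled IL-4. Near-normal binding supports changing faces.

Then confirm that the existing fusion itself binds CD163, since bright staining only shows the antigen is there. Stain both lines with excess IL-4 present to block cytokine-mediated binding. If it fails, fix the antibody arm or fusion orientation first. Also compare variant 14's pSTAT6 plateau with wild type's, as a lower maximum supports defective recruitment.

Favor new variants whose irrelevant-antibody fusions bind cells poorly but still signal at high concentrations. Screen the set at 15 to 30 minutes in mixed, dye-labeled parental and transduced cells. Look for a near-full plateau and at least a 30-fold shift that excess anti-CD163 abolishes. Confirm on primary macrophages, including a 48-hour polarization readout, because IL-4 downregulates CD163 and may limit its own targeting.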